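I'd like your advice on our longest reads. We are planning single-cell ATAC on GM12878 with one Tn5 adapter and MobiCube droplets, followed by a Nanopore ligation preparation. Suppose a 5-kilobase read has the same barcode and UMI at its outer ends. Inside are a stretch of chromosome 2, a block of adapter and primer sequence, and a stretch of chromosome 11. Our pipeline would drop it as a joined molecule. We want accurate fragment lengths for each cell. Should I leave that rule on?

Yes, leave it on. The adapter block between two genomic inserts identifies this read as a concatemer.

There is a case in which matching tags get good reads thrown away. In GM12878 libraries made your way, around four fifths of dual-barcode reads have one UMI at both ends, and rejecting them all sacrifices about half the usable data. The reads worth saving, though, hold one insert that aligns once. Yours holds two. However they became joined, and however the outer tags came to agree, 5 kilobases is not the distance between two Tn5 insertions.

I would process the run as follows.

1. Search the full length of each read for adapter and primer sequence in both orientations. Do this before filtering alignments, while the whole structure is still visible.

2. Drop reads in which internal adapters separate inserts, whatever their outer tags say. If you later need the extra depth, you can split them at the junctions, assigning each piece only from tags that clearly belong to it. Also drop reads in which an insert is followed by its own reverse complement.

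3. Extract the tags from both ends of the remaining reads. Remove those with no whitelisted barcode or with barcodes from different cells.

4. Keep these single-insert reads whether they show equal UMIs, unequal UMIs or just one barcode.

5. Take primary alignments with a mapping quality of 30 or more, and require fewer than 150 soft-clipped bases and fewer than 150 hard-clipped bases.

6. Remove duplicates by cell barcode and mapping coordinates, for example with the --per-cell and --ignore-umi options of umi_tools dedup.

7. Calculate each fragment's length from its aligned start and end, and group the lengths by cell.

The read you describe leaves at the second step, just as your pipeline already intends. Keep the rule and drop the read.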